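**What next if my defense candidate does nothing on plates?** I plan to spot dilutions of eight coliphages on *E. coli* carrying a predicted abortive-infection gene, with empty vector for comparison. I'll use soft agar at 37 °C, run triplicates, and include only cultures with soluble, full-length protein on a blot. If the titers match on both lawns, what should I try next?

**Best answer**

Most people would blame failed expression, but your blot covers that.

I'd look at the all-or-nothing scoring. Wherever a weakened process can still earn full marks, damage is underestimated. In worms, nerves that release very little transmitter can evoke a normal peak of muscle calcium, probably through compensation by the muscle, and it takes sustained stimulation to expose them.

Your phages could similarly be producing far fewer progeny, yet probably enough for a plaque. You might abandon a real defense on three concordant plates.

Plaque counts can understate protection that shows clearly in liquid, so measure multiplication of all eight phages there. Infect both strains at equal exponential density with 0.001 to 0.01 phage per cell. Harvest at around three hours, after at least hundredfold amplification in the control but before its plateau. Titer cell-free samples on a defense-free host, with three biological replicates. Provided the gene doesn't slow growth, report a reproducibly lower yield as defense in liquid.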